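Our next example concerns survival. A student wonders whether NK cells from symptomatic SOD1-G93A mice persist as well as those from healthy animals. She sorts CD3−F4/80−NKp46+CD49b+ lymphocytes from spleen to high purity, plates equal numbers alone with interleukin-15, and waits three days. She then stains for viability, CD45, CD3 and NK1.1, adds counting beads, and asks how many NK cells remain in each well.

Can she simply count the CD45+CD3−NK1.1+ events? Think about when that gate misleads us. In the spinal cord of these same mice, microglia and F4/80+ macrophages can be NK1.1-positive. Microglia turn up Klrb1c, the corresponding gene, so the signal appears to be real. A larger gated population there need not mean more NK cells. Laboratories have reached different conclusions about this, and if you work on cord you should check it with myeloid markers and NKp46.

Now look at what she plated. These were purified splenic lymphocytes, selected with two independent NK markers, with macrophages excluded and no other cells added. Her wells have no myeloid population to be mistaken for NK cells. She can use the standard analysis, so let's go through it.

First, she gates the beads separately from the cells. She removes debris by scatter, keeping the cell gate generous, because NK cells enlarge in interleukin-15.

Second, she excludes doublets and anything that took up the viability dye.

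Third, she selects CD45+CD3− cells and sets the NK1.1 boundary using a control stained with everything except that antibody. She applies the same gates to both genotypes.

Fourth, she converts events into cells. The number of NK cells in the tube equals NK events divided by bead events, multiplied by the number of beads added. If she stained only part of a well, she divides by that fraction.

Fifth, she divides by the number originally plated. This gives net recovery, which reflects both death and division.

Finally, she averages replicate wells from each donor and compares genotypes with the mouse as the experimental unit.

If recovery is lower in the mutant cultures, she can say that fewer NK cells remained after three days. Her four stains are enough to support that statement.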